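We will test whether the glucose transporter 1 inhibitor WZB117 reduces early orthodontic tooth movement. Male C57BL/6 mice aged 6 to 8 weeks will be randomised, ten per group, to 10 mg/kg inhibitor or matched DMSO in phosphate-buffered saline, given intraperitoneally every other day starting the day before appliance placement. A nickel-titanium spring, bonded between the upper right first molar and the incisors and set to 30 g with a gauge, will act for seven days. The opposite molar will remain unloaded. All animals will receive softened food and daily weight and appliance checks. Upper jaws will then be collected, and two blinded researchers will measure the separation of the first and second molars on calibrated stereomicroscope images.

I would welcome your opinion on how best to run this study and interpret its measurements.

The design is sound, and I would run it as planned. A smaller molar separation in the treated mice would support the conclusion that systemic WZB117 reduces early orthodontic tooth movement.

Because the inhibitor reaches the whole skeleton, I considered whether it could change the background density of the jaw and so alter how easily teeth move. That would require a substantial gain or loss of bone around the roots early enough to affect the week's movement. Dosing starts only one day before loading, so the randomised groups begin with essentially the same bone, and the entire exposure is about four injections over eight days. Even in growing mice, any background change in that time should be small beside the intense local resorption that the spring provokes within days. It is unlikely to explain a clear difference, and it does not call for additional groups.

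The first and second molars normally touch, so the unloaded side should show almost no gap and confirms that separation comes from the appliance. Photograph every jaw in the same occlusal orientation, measure the shortest distance between the adjacent crown surfaces, and average the two blinded readings, reporting their agreement. Decide beforehand that a detached spring means exclusion, and report losses and body weights by group.

Treat each mouse as one observation, compare the groups with Welch's t-test, and give the difference in micrometres with its 95% confidence interval. Ten per group provides roughly 80% power for a difference of 1.3 standard deviations, so a nonsignificant result could still be compatible with a modest effect. The day-seven gap reflects initial displacement within the periodontal ligament plus the first phase of bone resorption, which suits your question about early movement.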